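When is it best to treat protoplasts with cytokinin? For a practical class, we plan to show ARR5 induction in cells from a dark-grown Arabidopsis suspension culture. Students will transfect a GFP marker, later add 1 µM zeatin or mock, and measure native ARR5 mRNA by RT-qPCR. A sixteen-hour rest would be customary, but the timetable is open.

Best answer: A long pause before stimulation is a concern when the measured product can stockpile and overshadow the response. Live ARR5::luciferase readings suffer badly overnight, presumably from a build-up of reporter protein, which is why people start them at six hours. They also add ARR2, since the reporter alone responds weakly.

Your students, however, are measuring the cells' own transcript. In these protoplasts, endogenous transcripts respond about as well at sixteen hours as at six, and no luciferase stands between that response and your measurement.

Keep the customary rest. Treat next morning, extract RNA from zeatin and mock samples together, and normalise ARR5 to a reference gene as usual.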